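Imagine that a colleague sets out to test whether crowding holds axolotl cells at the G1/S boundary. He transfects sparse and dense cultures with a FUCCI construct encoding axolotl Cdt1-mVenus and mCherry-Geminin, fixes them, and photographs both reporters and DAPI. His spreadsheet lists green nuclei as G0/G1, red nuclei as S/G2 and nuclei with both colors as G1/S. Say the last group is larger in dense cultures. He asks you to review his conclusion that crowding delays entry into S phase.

A cell in G2/M has recently replicated its DNA, whereas a cell at G1/S has not detectably started. That difference matters here because their colors can be identical. In cultured axolotl cells, this reporter is double-positive at G1/S and once more from G2/M through mitosis. His larger group could reflect cells gathering at either point.

The pattern is not consistent from lab to lab, so he should test his own material and proceed as follows.

1. Find early mitoses in the DAPI images and note their colors. Compare the total DAPI signal of double-positive nuclei with that of green-only nuclei.
2. If early mitoses are red only and double-positives have near-G1 DNA, keep the spreadsheet's labels. If the images cannot settle it, rename the group "G1/S or G2/M." If early mitoses show both colors, or some double-positives have doubled DNA, continue.
3. Repeat both densities, trying an EdU pulse that spans G2 plus M and ends at fixation. Stain with Click-iT 647 and DAPI.
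4. Confirm at each density that mitoses and most red-only nuclei are labeled. Unlabeled mitoses are a reason to try a longer pulse. Green-only nuclei should be unlabeled unless cells divided during the pulse, so if many are labeled, try a shorter one that still covers G2 plus M.
5. Count mitoses separately by their condensed chromatin, and keep the existing single-color assignments.
6. Score unlabeled double-positives as G1/S. Labeled ones may include early S cells or daughters that have reached G1/S, so call them probable G2/M until doubled DNA or condensing chromatin confirms it.
7. For each culture, multiply the double-positive fraction by the share of that class lacking EdU.

If the split proves necessary, he should conclude that dense cultures hold more G1/S cells only when this corrected fraction is higher.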